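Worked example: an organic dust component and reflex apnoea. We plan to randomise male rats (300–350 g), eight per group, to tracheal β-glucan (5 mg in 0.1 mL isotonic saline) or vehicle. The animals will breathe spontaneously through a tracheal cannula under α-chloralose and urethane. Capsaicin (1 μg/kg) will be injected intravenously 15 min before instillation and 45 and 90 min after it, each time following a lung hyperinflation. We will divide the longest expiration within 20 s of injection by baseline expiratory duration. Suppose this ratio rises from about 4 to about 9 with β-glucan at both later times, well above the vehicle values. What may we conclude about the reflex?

The ratio measures how far capsaicin prolongs expiration, and its rise can be attributed to β-glucan only if the rest of the procedure does not produce it. The first concern is that instilled liquid, repeated capsaicin or lengthening anaesthesia might strengthen the reflex. Saline can briefly obstruct small airways, but 0.1 mL is only about 1% of total lung capacity, and isotonic fluid gives little osmotic stimulus. Hyperinflation stimulates stretch receptors transiently, while reopening collapsed units and standardising lung volume history. Small capsaicin doses spaced at least 45 min apart should have little cumulative effect, and any is likelier to be desensitising. The cannula bypasses humidification, and chloralose and urethane can alter respiratory drive over time. To explain the result, these influences would have to more than double the ratio in the treated group alone. Vehicle rats experience all of them, yet their ratios remain well below.

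A second concern is the denominator, since β-glucan could cause rapid breathing and shorten baseline expiration. With an unchanged apnoea, baseline expiratory time would have to fall by about 55% to turn 4 into 9. Such marked, sustained tachypnoea is unlikely and would be obvious in the traces, which also give the absolute apnoea durations.

Finally, the preparation may do more than engage glucan receptors, because it may contain insoluble particles or traces of endotoxin. This limits claims about molecular mechanism, but it does not undermine the comparison of the instilled material with saline.

The supported conclusion is that tracheal β-glucan enhances the capsaicin-evoked apnoeic reflex in anaesthetised male rats, to a little over twice its initial value, at both 45 and 90 min. This is consistent with sensitisation of capsaicin-sensitive lung vagal afferents, although locating the change in those fibres rather than the brainstem would require afferent recordings.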